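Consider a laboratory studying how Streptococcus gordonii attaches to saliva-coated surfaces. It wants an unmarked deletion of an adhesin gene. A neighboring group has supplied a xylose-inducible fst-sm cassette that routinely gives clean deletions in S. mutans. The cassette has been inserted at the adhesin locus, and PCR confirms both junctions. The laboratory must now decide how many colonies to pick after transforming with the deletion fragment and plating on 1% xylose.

That number depends on how well the cassette selects in this strain, and it may not select at all. Cassettes with XylR(A7S) and XylR(A7T) perform alike in S. mutans. In S. gordonii, expect roughly thousandfold selection from A7T and essentially none from A7S. The cause is unknown and the evidence covers one strain, so measure your own.

First sequence the repressor, promoter, ribosome binding site, and toxin gene. Use A7T, testing the supplied version alongside it if they differ. Plate dilutions of several insertion clones with and without xylose, and calculate R as uninduced CFU/mL divided by induced CFU/mL. Require R of at least 1,000 and normal uninduced growth. If R is near one, change the variant and test a second locus.

With replacement frequency f, the correct fraction is about p = f/(f + 1/R). Picking ln(0.05)/ln(1 − p) colonies gives a 95% chance of success. At f = 0.001, this means five colonies with thousandfold selection, but about 3,000 without selection. Include a no-DNA control, confirm marker loss, and sequence the deletion.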